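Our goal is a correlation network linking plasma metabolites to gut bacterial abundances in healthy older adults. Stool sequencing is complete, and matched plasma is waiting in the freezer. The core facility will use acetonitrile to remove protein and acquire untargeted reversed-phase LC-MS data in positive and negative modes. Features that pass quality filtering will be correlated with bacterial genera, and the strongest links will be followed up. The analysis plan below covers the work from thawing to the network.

Noisy measurements weaken correlations, and faint features may never pass filtering. Precipitating untreated plasma risks both, plausibly because hydrophobic compounds leave with their binding proteins. Standards spiked into the solvent may not reveal that loss.

We will therefore ask the facility to add formic acid to the plasma itself, to a final 1% (v/v), before precipitation. The full concentration is needed, and later acidification will not bring the signal back. For 60 µL of plasma, the volume of 10% stock is 60/(10 − 1), or 6.7 µL. After vortexing and an equal, brief wait on ice, every tube, including blanks and pools, will receive 270 µL of cold acetonitrile and be mixed, chilled and centrifuged.

Larger peaks are expected in both modes, with repeatability benefiting mostly in positive mode. This has had little independent testing, so adoption depends on at least five pooled replicates per procedure showing greater intensity, more features under 30% and 5% variation, and retention of priority metabolites. Tryptophan needs its own check because it can decrease.

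Correlations will be computed, with false discovery control, only among samples sharing one extraction procedure.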